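Boil bacterial spores, and the liquid absorbs ultraviolet light, supposedly because of their dipicolinic acid. Yet mutants with almost none can read high, since something unidentified absorbs there too. Against a buffer blank, their defect disappears.

Or grow bacteria in brown wood extract. They can lighten it while clouding it, so optical density stays flat although they multiply. In both cases, the instrument adds the target to its surroundings, and we credit the total to the target.

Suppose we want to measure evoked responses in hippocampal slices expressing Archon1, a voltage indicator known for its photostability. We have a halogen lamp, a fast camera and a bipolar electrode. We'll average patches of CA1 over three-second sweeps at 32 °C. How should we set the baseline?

Notice that we're pooling light from mixed material. Whatever else shines enters the total, and its changes become ours. Tissue fluorescence corresponds to the spores' unknown absorber and, if it fades, to the extract's colour. That may explain why these recordings sink, though the cause is untested. Assume a flat baseline, and you'll understate late responses.

Archon1's stability in laser-lit single cells doesn't predict its drift in lamp-lit tissue. Plan for a loss of roughly 4 to 5% in three seconds, which could exceed the response itself. We can't spin out the background as we could with a culture, so record unstimulated sweeps in every field, with identical illumination and duration. Subtract them, divide by resting fluorescence, and check that this flattens an independent unstimulated sweep.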